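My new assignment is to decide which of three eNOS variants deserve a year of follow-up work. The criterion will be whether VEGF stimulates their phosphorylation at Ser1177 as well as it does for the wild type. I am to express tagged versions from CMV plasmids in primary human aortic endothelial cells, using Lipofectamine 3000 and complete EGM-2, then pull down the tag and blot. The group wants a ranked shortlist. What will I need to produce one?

The ranking rests on a ratio of phosphorylated to total tagged eNOS, so I need enough protein to measure both. Ordinary lipofection gives barely any overexpression in these cells. I would be dividing one faint band by another, and could shortlist a variant on noise.

MRT67307, an inhibitor of TBK1 and IKKε, raises transgene protein roughly four- to fivefold in this system, provided that it stays on after the complexes are removed. Using it only beforehand, or only alongside the complexes, achieves nothing. Its mechanism is unsettled, but the schedule is clear.

1. I will plate cells a day ahead for wild type, the three variants and empty vector, each with and without VEGF.
2. I will use 2.5 µg DNA per million cells, so a dish of 400,000 gets 1 µg.
3. Immediately before the complexes go on, every dish gets 5 µM MRT67307, including the empty-vector dishes.
4. After 4 hours I will rinse and feed with complete medium containing a fresh 5 µM dose. This is the addition I could most easily forget, and the gain depends on it.
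5. At around 24 hours I will wash the drug away. The expression lasts through this, and there is nothing to gain from extending treatment.
6. At 48 hours I will stimulate with VEGF or vehicle, lyse with phosphatase inhibitors, pull down the tag, and probe for phospho-Ser1177 and total eNOS.

Could the treatment spoil my readout? Expressed eNOS is still phosphorylated in response to VEGF after this procedure, which is the response I need. That doesn't show that innate immune signaling, metabolism or autophagy have recovered, so follow-up on those would need a recovery check or a drug-free method.

For the shortlist, I will put every construct through the same 24-hour treatment and rank each variant's VEGF-induced change in phosphorylation against the wild type's.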